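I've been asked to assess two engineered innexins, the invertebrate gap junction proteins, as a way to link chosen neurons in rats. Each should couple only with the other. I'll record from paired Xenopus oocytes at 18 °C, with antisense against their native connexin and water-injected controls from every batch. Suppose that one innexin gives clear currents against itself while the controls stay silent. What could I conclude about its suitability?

Most people would ask whether the current is the oocytes' own, but silent antisense-treated controls would answer that.

What bothers me more is the distance between where I measure and where I want the claim to hold. A protein's choice of partners can vary with its host, so even a flawless measurement may not transfer.

I could conclude that this innexin self-couples in frog oocytes. Writing "unsuitable for rats" would go further, and might end a workable project. Among engineered connexins, a variant can self-couple in oocytes without detectably doing so in mammalian cells or animals. There is just one such example, with no explanation, and innexins are a different family. I therefore have grounds to check, but none to predict that the current will vanish.

As with a connexin meant for mammals, the oocyte positive should send me to mammalian cells before any redesign. I'll use a line lacking Cx43 and Cx45, and patch about ten pairs each for both self-pairings, the mixed pairing and untransfected cells. I'll need to see membrane localization and a mixed-pair current, or silence could simply mean that innexins don't work in those cells. If both self-pairings sit at background, with uncertainty tight enough to exclude a leak that matters, I'll recommend testing in rats. If self-coupling persists, I'll recommend redesign.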